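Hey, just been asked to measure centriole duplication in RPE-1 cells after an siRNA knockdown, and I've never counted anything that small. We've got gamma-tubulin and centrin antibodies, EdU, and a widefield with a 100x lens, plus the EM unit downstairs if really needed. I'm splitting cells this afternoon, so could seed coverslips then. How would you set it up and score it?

I'd count centrin dots in EdU-positive cells, using gamma-tubulin to locate the centrosomes. Your widefield is fine for this with a high-NA oil lens. G1 cells normally have two centrioles and S/G2 cells have four, so failed duplication shows up as EdU-positive cells with fewer than four.

This afternoon, seed about 15,000 to 20,000 cells per well on #1.5 coverslips in a 24-well plate, with spares for testing the antibodies. Transfect tomorrow with 10 to 20 nM siRNA, including a non-targeting control and ideally two independent siRNAs. PLK4 siRNA or 125 nM centrinone makes a good positive control. Fix at 48 and 72 hours, keeping the cells subconfluent because crowded RPE-1 cells arrest.

Pulse with 10 µM EdU for 30 minutes, then fix in methanol at −20 °C for ten minutes. Rehydrate in PBS, do the click reaction, block in 3% BSA and stain, starting around 1:500 to 1:1,000 with primaries from different species. Put centrin in green, gamma-tubulin in red and EdU in far red, plus DAPI.

Take stacks through the whole cell at 0.2 to 0.3 µm steps. Choose cells by EdU before looking at centrin, and count only dots at gamma-tubulin foci, since centrin also forms stray spots. Step through the slices because projections merge close pairs. Score 100 cells per condition blind, in three independent experiments, as zero, one, two, three, four or more than four, and compare the percentage with fewer than four. Practise on control mitotic cells, which have a clear pair at each pole.

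New centrioles are faint in early S phase, so some controls will score low. Record the EdU-positive fraction too, because centriole loss triggers p53-dependent arrest in RPE-1. If few cells label, fix earlier or use p53-deficient cells. If the dots are ambiguous, add CP110 staining or try expansion microscopy, and save EM for questions about centriole structure.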